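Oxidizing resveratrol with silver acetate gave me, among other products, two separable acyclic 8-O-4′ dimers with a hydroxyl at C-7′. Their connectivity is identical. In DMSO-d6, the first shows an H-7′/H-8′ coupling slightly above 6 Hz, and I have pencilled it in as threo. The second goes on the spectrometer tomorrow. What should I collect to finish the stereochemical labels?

Couplings of this size probably arise because rotation about the C-7′–C-8′ bond averages several conformers. In DMSO-d6, erythro and threo give practically the same value, so your pencilled label has no support yet, and ROE data cannot supply any. Collect carbon spectra of both dimers under identical conditions, locating C-7′ and C-8′ through HSQC and HMBC. Threo should have both signals roughly 0.5–1 ppm higher. Then remeasure the H-8′ doublets in acetone-d6, expecting around 7 Hz for threo and nearer 6 Hz for erythro. Leave the labels tentative if these tests conflict.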